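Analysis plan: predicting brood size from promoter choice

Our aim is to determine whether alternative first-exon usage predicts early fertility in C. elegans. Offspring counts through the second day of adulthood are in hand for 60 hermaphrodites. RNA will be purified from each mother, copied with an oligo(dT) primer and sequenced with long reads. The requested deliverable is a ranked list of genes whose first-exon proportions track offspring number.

The ranking depends on reads reaching 5′ ends, so extraction comes first. We will omit the usual detergent and proteinase K incubation. It can fragment RNA without lowering yield, even when shearing and purification follow, and truncated cDNA can resemble downstream promoter use. Direct bead milling preserves length with comparable recovery.

Each washed, undigested mother will be milled immediately in 350 µL of RLT plus 1% beta-mercaptoethanol, using a 5 mm RNase-free steel bead. We will use two 2-minute TissueLyser runs at 20–30 Hz and room temperature, reversing the rack between them. Lysate cleared for 3 minutes at full speed will receive an equal volume of 70% ethanol before RNeasy purification.

Integrity has not been established directly for single animals. We will tune these conditions beforehand on three pools of roughly 30 worms, targeting an RNA Quality Number of at least 8, and carry a control pool through extraction.

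Only libraries with satisfactory cDNA lengths and gene-body coverage will enter the analysis. We will then regress offspring count on first-exon proportions and rank genes, correcting for multiple testing.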